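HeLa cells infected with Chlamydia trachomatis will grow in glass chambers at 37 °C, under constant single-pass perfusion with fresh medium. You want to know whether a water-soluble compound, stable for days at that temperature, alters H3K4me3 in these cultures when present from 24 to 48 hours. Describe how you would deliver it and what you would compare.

Decay during exposure is no concern, given the compound's stability. Dosing midway does raise the question of whether delivery will itself treat the controls, leaving less effect to find. Optogenetic light, for instance, can abolish a maze preference even in control mice, possibly by distracting them. In static infected cultures, replacing day-old medium at 24 hours partly reduces hypermethylation at 48.

That problem depends on dosing bringing a feed that undisturbed cells would not receive. These chambers get fresh medium continuously, so a new reservoir of the same medium leaves their feeding as it was.

Make up compound and vehicle in the same batch of warmed medium already in use. At 24 hours, switch the reservoirs without altering the flow. Fix at 48 hours and compare nuclear H3K4me3 between compound and vehicle chambers in the ordinary way.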